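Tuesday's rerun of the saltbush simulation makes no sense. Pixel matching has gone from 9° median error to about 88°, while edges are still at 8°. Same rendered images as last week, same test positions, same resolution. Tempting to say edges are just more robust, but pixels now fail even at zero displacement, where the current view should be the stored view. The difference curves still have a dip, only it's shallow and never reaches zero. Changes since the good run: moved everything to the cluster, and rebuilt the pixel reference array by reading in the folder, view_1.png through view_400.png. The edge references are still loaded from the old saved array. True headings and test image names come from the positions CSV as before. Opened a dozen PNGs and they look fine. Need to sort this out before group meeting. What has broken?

Almost certainly the rebuilt pixel references are in the wrong order. Reading the folder gives either text order (view_1, view_10, view_100) or arbitrary filesystem order, so the array no longer lines up with the CSV. Each test is then compared with a view from somewhere else, giving a shallow dip and an error near the 90° expected by chance. Edges escape because their old array is still ordered correctly, so this says nothing about robustness.

To confirm, print the first dozen filenames in the order the loader reads them, on the cluster, beside the CSV names. Then rebuild the array by looping over the names in the CSV. A plain alphabetical sort won't fix it. At zero displacement you should get zero difference at the correct rotation, and the median should return to about 9°.

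If it doesn't, compare one test image with all 400 references across all rotations. A zero at the wrong index means there is still an indexing error, perhaps off by one. No zero anywhere means the references and tests are processed differently, so check 0 to 1 versus 0 to 255 scaling, greyscale conversion and resizing. Last week's pixel array, if you still have it, will do for group meeting.

Save the filenames with each array from now on, and assert that they match the CSV on loading.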